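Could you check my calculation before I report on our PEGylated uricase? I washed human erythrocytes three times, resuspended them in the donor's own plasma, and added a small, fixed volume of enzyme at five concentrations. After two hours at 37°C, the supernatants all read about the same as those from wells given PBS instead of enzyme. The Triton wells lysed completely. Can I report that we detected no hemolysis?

Yes. Matching PBS can be misleading when washed cells sit in protein-free buffer, because the test protein may reduce background lysis and so conceal its own activity. That calls for a matched albumin baseline. You returned your cells to plasma, however, so control and enzyme wells already share abundant protective protein.

Go ahead and convert the absorbances with percent hemolysis = 100 × (A_enzyme − A_PBS) / (A_Triton − A_PBS). Give the replicate spread at each dose, and report no detectable hemolysis in plasma over the concentrations and time tested.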